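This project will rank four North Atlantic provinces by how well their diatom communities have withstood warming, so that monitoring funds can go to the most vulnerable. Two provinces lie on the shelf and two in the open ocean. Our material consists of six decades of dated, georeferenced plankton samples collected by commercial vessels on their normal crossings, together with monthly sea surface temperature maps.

The conventional ranking would call a province resilient if its community changed little while the region warmed. Its flaw is that the sampled water may never have warmed. Offshore, sampling bias can equal or exceed the regional trend despite adjustment for latitude and month, plausibly because shipping lanes move. Shelf samples may track their provinces well, so the ranking could merely reflect coverage.

Each province must therefore qualify before it is ranked.

1. We will draw two datasets from the temperature maps, one complete and one limited to sampled cells and months, binned and weighted as for the diatoms.

2. Both will be regressed on month as a factor, centered latitude and year. Agreement will be judged from the year coefficients and their intervals. Matching seasonal cycles are insufficient, while a constant temperature offset does not disqualify a trend.

3. Where coefficients differ, we will separate sampled temperatures into fixed cell-and-month averages and anomalies, and refit each. Any trend in those averages comes from sampling alone.

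4. Provinces with unresolved disagreement will remain unranked, and their diatom trends will describe only the locations sampled.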